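**In vivo, some light-evoked EPSPs survive topical TTX, possibly without 4-AP**

To identify neurons receiving direct long-range input in vivo, you can record whole-cell while photostimulating axons expressing ChR2 or ReaChR. Slice work suggests that tetrodotoxin (TTX) will abolish all evoked excitatory postsynaptic potentials (EPSPs) unless 4-aminopyridine (4-AP) is added. In mouse motor cortex under 20 mW illumination, 1 mM topical TTX abolishes EPSPs in some neurons and leaves them intact in others. Surprisingly, EPSPs can survive without 4-AP, although this is less certain, and the reason is unknown.

The surviving responses are glutamatergic synaptic potentials, which topical 20 mM NBQX and 30 mM AP5 abolish. Those that vanish in TTX start later, and onset latency reliably separates the two groups. The vanishing responses are probably relayed by spiking local neurons, but some could be weak direct inputs that need axonal spikes.

The TTX test works for thalamic and cortical inputs to anterior lateral motor cortex (ALM) and cortical input to vibrissal motor cortex (vM1). The mapping recovers the known preference of whisker somatosensory input for superficial vM1. Don't assume that it extends to dimmer light, weaker expression or deeper structures, and keep using 4-AP in slices.

1. Record baseline EPSPs using 2 ms pulses at 20 mW in a 400 µm spot. Measure latency from light onset to 10% of the EPSP peak.

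2. Apply 1 mM TTX over the craniotomy, confirm that spikes are blocked, and repeat the stimuli. Classify cells with surviving EPSPs as connected.

3. Check whether TTX alone is enough in your preparation. In several cells from a known direct pathway, especially those whose EPSPs vanished, add 100 µM 4-AP with the TTX and retest. An EPSP that returns means that TTX alone misses direct inputs.

4. Calibrate a cutoff for pre-drug latency against the TTX classification. In ALM, use 5 ms for somatosensory, contralateral ALM and thalamic inputs, counting earlier responses as connected. Latencies are shorter in vM1, so calibrate each area separately.

5. Use that cutoff to classify further cells without drugs under the same illumination, but keep using pharmacology if the calibration groups overlap. Treat these connections as inferred, since the cutoff's error rate in trained, behaving mice isn't established.

Omit 4-AP from your calibration if short-latency EPSPs survive TTX alone and 4-AP brings no lost EPSPs back. If lost EPSPs return, calibrate with both drugs.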